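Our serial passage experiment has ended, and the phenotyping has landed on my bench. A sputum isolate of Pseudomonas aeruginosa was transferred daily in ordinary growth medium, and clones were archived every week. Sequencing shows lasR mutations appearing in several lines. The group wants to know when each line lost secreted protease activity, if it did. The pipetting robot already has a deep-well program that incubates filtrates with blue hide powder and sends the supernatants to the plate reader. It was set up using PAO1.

Reusing that program is tempting, but its success with PAO1 does not validate it for our ancestor. In some clinical backgrounds, lasR mutants keep digesting hide powder despite losing most of their activity against casein and elastin. All my clones share one background, so I could miss the loss in every line and get beautifully reproducible flat curves. I need to score casein and elastin, even if that means some manual work.

First I'll regrow the clones in replicate for 24 hours, record OD600, filter, and dilute with medium to equal density equivalents. Each aliquot gets one thaw. Every batch will carry sterile medium, filtrate heated for 10 minutes at 95°C, the reference pair, and the ancestor beside a known lasR null derivative. That last pair matters because support for these substrates comes from few backgrounds, and it lets me check ours.

The robot can combine 100 µL of filtrate with 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, in wells holding 10 mg of Elastin-Congo Red. I'll shake the sealed blocks at 37°C for a fixed time between 6 and 18 hours, centrifuge, and read supernatant A495 minus the blank.

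From those same filtrates, I'll load 30 µL onto 6 mm disks on skim milk agar. After 16 hours at 37°C, I'll measure each halo's diameter less 6 mm. Halos don't scale proportionally with enzyme, so a dilution series of ancestral filtrate will give me the usable range and relative activity in both assays.

Working from coded labels, I'll put each threshold in the gap between proficient and deficient controls, leaving room for scatter. Clones retaining both activities are intact, and clones low in both are reduced, even with a normal hide reading. Borderline and mixed results get rerun, and persistent splits are listed by substrate. Where a call conflicts with sequence, I'll check for metallic sheen and low 3-oxo-C12-homoserine lactone, and keep any confirmed conflict. Then I can plot the reduced fraction by week.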